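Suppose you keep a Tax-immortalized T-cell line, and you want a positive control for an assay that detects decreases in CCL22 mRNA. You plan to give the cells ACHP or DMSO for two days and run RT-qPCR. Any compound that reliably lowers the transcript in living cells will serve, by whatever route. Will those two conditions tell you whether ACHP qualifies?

They will, and it is worth seeing why, because this drug and this protein can make trouble together. NF-κB activity stabilizes HTLV-1 Tax in cultured T cells, and ACHP leaves them with less of it. So if you wanted to claim that Tax acts on CCL22 through NF-κB, you would have a difficulty: you might have removed the inducer along with the pathway. Laboratories don't all get the same result here, so before making that claim you would blot for Tax in your own cells.

Now look at what you actually need. You need a compound that lowers a transcript, and any route will do. If ACHP works by reducing NF-κB signaling at the gene, it qualifies. If it works by depleting Tax, it also qualifies. Any loss of Tax belongs to the total effect of the drug, and the total effect is exactly what a vehicle comparison measures.

So set up independent cultures, keep the DMSO concentration equal, confirm viability and normalize to stable reference genes. If CCL22 reproducibly falls, use ACHP as your control.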